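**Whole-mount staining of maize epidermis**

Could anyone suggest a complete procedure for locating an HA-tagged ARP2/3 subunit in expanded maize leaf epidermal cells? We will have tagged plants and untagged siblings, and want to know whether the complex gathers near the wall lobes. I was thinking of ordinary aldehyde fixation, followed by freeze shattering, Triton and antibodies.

**Best answer:** Build in a test of pre-fixation with the crosslinker MBS. Without it, tagged ARP2/3 washes out of Arabidopsis pavement cells during detergent staining, although the complex resists 1% Triton in microsomes. That is bench knowledge and isn't established for maize, so split both tagged and untagged leaves into batches with and without MBS, starting from this Arabidopsis recipe.

1. Prepare PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Make the MBS stock in dry DMSO and dilute just before use. Fix at room temperature, with no Tris, glycine or thiols present.
2. Give the tissue **20 minutes in 400 µM MBS** in PEM with 0.05% Triton.
3. Move it for an hour to PEM containing 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde. For the comparison batches, omit MBS from both baths.
4. Rinse twice for 10 minutes in PEM with 0.05% Triton.
5. Blot the pieces, freeze them between slides in liquid nitrogen, and shatter between chilled blocks.
6. Shake gently for an hour in PBS, pH 7.4, with 0.1% Triton.
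7. Rinse twice for five minutes in PBS with 0.05% Triton and 50 mM glycine, which is now your antibody and wash buffer.
8. Apply rat anti-HA 3F10 (1:200) and mouse IgM anti-actin JLA20 (1:400) overnight at 4°C.
9. After three 10-minute washes, apply Alexa 488 anti-rat (1:200) and rhodamine anti-mouse IgM (1:400) overnight at 4°C.
10. Give two 10-minute washes in buffer and one in PBS. Image within two days.

Compare cracked, actin-positive cells at identical settings. If nothing labels, improve the shattering. If only actin labels either way, check expression and the antibody, then cut the detergent. If both treatments label equally well, aldehydes suffice. If MBS increases specific signal, use it for your lobe measurements.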